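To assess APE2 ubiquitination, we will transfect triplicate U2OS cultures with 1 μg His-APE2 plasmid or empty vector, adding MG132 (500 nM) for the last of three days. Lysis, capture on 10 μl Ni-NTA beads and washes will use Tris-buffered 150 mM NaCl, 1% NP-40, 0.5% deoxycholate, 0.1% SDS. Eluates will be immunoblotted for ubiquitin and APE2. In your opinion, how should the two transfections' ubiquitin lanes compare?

The Ni-NTA capture and washes are done in RIPA buffer, with no strong denaturant and no imidazole listed. Under these conditions nickel resin retains many endogenous mammalian proteins, and a day of MG132 will enrich the lysate in sticky polyubiquitin conjugates. Could that background rival the APE2 signal? It easily could, because the ubiquitin antibody detects conjugates of every retained protein, while probably only a small fraction of APE2 is modified. The detergents reduce hydrophobic sticking but do little against histidine-mediated binding.

I would therefore expect a high-molecular-weight smear in both transfections, quite possibly of similar intensity, even with clean enrichment on the APE2 blot. The empty vector will reveal this background, but similar lanes would not rule out APE2 ubiquitination, and extra signal could come from ubiquitinated binding partners.

Lyse and bind in 6 M guanidine hydrochloride with 10–20 mM imidazole, then wash in 8 M urea with imidazole. A smear specific to His-APE2 under those conditions, together with slower-migrating APE2 species, would support ubiquitination of APE2 itself.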